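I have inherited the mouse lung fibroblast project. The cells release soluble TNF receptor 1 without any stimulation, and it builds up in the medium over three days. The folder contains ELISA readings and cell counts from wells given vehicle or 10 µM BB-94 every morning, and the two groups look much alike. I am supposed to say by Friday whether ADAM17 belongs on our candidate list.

I should keep ADAM17 listed and let stable knockdown decide. Even replenished daily, BB-94 can spare multi-day shedding that depends on ADAM17. Evidence for this is narrow, so my fibroblasts need their own test.

I will compare two independent lentiviral shRNAs with a non-targeting control, blot for ADAM17 before and after a 72-hour collection, and measure soluble receptor per cell. Separately overexpressing TIMP-1, TIMP-2 and TIMP-3 will add support if only TIMP-3 inhibits. If both shRNAs lower release, ADAM17 stays. It goes only if strong depletion changes nothing, with a confidence interval excluding a meaningful reduction.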